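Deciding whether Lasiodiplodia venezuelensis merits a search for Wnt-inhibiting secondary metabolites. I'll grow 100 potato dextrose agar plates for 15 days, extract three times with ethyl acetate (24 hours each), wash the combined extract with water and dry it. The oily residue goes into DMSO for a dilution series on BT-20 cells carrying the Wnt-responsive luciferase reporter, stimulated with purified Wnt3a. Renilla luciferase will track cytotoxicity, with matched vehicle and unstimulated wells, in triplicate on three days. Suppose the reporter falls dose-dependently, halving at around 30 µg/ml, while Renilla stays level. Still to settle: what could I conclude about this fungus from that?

Let's sit where a BT-20 cell sits. The extract arrives, and its oils disperse or bind to any serum albumin. Wnt3a engages our receptors, β-catenin builds up over hours, and we make luciferase until lysis.

Could lipids interrupt that? Even if the whole 30 µg/ml were fatty acid, we would see roughly 100 µM, and the real free concentration should be far lower, especially with serum. Enough to damage our membranes or stall translation should also lower Renilla, yet it stays level. Oil might instead trap the lipidated Wnt3a before it reaches us, but it would have to capture a large share, and serum already carries comparable or greater amounts of lipid. That seems a minority explanation, as does material from the agar, which offers ethyl acetate little beside a 15-day culture.

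So we are probably still healthy and responsive when lysed. At that point, a carried-over compound could inhibit firefly luciferase while sparing Renilla. Washing and lysis dilute it, and spiking extract into stimulated lysate would check this.

We can conclude that this culture yields extractable material that selectively lowers Wnt reporter output, so the fungus merits the search. We haven't yet identified a metabolite or target. Next we defat, fractionate and follow the activity, carrying along a sterile-agar extract.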